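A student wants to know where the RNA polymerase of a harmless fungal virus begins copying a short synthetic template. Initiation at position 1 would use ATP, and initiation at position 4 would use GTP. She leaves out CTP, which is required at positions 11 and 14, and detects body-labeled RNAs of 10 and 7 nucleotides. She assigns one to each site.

**1. Does the 10-mer establish initiation at position 1?**

No. Contaminating CTP or a misincorporated base can carry a position 4 chain onward to the second stop. Its length, 14 − 4, equals 11 − 1. The true position 1 share could be anywhere from zero to what the band suggests.

**2. Which experiment most directly tests her assignment?**

She should repeat the reaction with γ-32P GTP, avoiding phosphatase and including an inactive-enzyme control for kinase activity. Only the first nucleotide keeps its γ phosphate, so a labeled 10-mer reveals RNA from position 4. Labeling with γ-ATP alone could not exclude a mixture.

**3. How should she correct the shares?**

She measures r, the long-to-short ratio with γ-GTP. In the matching body-labeled lane, S is the 7-mer signal per labeled phosphate. Then D = S(1 + r) and U = (10-mer signal − rSn)/m, where n and m count labeled phosphates in the read-through and position 1 products. Position 1 contributes U/(U + D), if turnover is similar and later read-through is negligible.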